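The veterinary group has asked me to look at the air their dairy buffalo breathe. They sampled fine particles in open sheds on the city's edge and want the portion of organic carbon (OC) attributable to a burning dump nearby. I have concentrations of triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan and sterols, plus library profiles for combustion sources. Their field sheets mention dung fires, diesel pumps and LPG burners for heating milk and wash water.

Those LPG burners belong in my base chemical mass balance, even if I must use a natural gas profile. Their OC may be trivial while their PAHs are substantial. If the model has no burners, it can enlarge the dump's contribution to make up the PAHs, accepting a poorer match to triphenylbenzene in exchange. An increase of around half is plausible from omitting a source worth a percent or two of OC.

I will fit triphenylbenzene, PAHs and odd and even alkanes with gas present. For each marker, I will multiply gas OC by its marker-to-OC ratio and divide by the observed concentration. Unless every share is small, gas stays.

Then I will switch off gas alone and compare all sources and residuals. Modeled triphenylbenzene climbing above the measurement would suggest that the dump is absorbing other emissions. Steady R² and χ², or less unexplained carbon, would not vindicate that run.

The evidence is slim and does not come from animal housing, so the veterinarians will get my measured sensitivity alongside the base estimate.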